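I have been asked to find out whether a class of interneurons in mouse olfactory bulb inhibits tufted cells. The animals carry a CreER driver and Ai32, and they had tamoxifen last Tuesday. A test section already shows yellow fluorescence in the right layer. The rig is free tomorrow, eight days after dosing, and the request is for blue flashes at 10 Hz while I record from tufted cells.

Eight days worries me. Opsin probably accumulates for weeks after recombination, so these cells could glow yet never fire, making a real connection look absent. I will rebook for at least three weeks after tamoxifen. That interval rests on one spinal cord line, so I need to check it in the bulb. I will patch labelled cells, measure photocurrent at −70 mV with 500 ms of light, then count spikes from rest at 0.1, 2 and 10 Hz. I will map only at a rate they reliably follow.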